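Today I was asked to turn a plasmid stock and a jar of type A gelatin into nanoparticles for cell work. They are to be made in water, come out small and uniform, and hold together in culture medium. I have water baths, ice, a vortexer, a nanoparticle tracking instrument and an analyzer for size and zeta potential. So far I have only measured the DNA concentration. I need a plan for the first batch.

The decision that matters most is how warm the gelatin is when the DNA goes in. I need 55 °C to dissolve it, and my instinct is to carry straight on while the chains are loose. That would leave me with particles more than twice as wide and much more variable. Perhaps compact packing depends on helices that disappear above about 40 °C, though that is only a hypothesis.

So I will dissolve it hot in purified water, around pH 6 with no added salt, then stand both the gelatin and a 100 µg/mL plasmid solution at 37 °C until they have equilibrated. The case for 37 °C over room temperature is weak, and gelatins differ, so I will include a 23 °C tube.

My gelatin concentration is the mass ratio times the DNA concentration, which makes 30:1 equal to 3 mg/mL. I will prepare a series from 20:1 to 100:1, add DNA to an equal volume of each at 37 °C, and vortex at top speed for one minute.

For every tube I need diameter, polydispersity index and zeta potential. I want 150–200 nm and an index near 0.2, just to one side of neutrality. At neutrality itself I can expect micron-sized clumps, so two good ratios tell me nothing reassuring about the one between them.

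Only then does the heat come back. Since these must survive medium, I will run four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. This probably gels the complexes, and it spares me a crosslinker that might attach to the DNA.

Finally, I will count cycled and uncycled particles by tracking, before and after four hours in medium at 37 °C. I expect cycling to preserve several times more, though I may still lose over half. Support for it is narrow, so I need this check at my chosen ratio.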